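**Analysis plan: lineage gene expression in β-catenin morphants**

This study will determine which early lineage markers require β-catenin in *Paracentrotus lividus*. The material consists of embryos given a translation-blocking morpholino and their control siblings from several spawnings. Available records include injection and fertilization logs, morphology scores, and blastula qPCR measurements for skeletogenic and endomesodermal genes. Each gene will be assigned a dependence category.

Calling every unchanged gene independent would misclassify skeletogenic genes in embryos injected as zygotes. Morpholinos spare existing protein, and about 20 minutes of translation after fertilization supports near-control expression despite animalization. We will therefore group samples by logged injection time and assess independence only in those injected before fertilization, adding that group if it is missing. Genes reduced more than twofold only in that group will be classed as dependent, with brief production sufficient. Unchanged expression after later injection alone will be recorded as inconclusive. Because the window is thinly supported, we will verify it in siblings.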